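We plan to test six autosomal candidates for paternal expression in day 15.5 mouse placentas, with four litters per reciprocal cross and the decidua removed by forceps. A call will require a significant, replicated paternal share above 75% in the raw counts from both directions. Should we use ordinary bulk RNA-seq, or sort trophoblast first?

Dissected tissue brings its neighbours along, and their contribution can be mistaken for its own, much as loose pigment on a purified photosynthetic complex can pass for built-in pigment in a spectrum. In placenta, maternal cells at the invasion front probably explain some apparent maternal imprinting that survives correction against bulk decidua.

To produce a false call, though, the extra material must push in the direction you are scoring. The mother's cells supply only her alleles, and you require a paternal excess. They can weaken that excess but cannot create it. Since you are using raw counts, overcorrection cannot create it either. Use bulk RNA-seq, and call the genes that meet your criterion.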